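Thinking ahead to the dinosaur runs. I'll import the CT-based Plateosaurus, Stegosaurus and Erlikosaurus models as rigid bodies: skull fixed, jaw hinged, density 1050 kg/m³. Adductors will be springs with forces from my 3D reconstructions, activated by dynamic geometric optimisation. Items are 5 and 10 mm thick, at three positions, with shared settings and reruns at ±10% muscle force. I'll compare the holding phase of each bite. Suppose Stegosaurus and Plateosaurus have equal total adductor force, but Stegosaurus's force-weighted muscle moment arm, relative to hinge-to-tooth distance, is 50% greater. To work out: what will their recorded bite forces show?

Once the jaw is holding an item, your simulation reduces to a lever in equilibrium. Bite force is the summed muscle moment divided by the hinge-to-tooth distance, so equal adductor force with 50% better leverage gives 50% more force at the tooth.

I did consider whether the dynamics could distort that. Inertia, damping and contact stiffness can produce sizeable spikes when the teeth first meet the item, but you are comparing the settled phase. Density then matters only through jaw weight, roughly a few newtons at the teeth, and only its unequal effect on the two animals shifts the ratio. A static calculation using the same forces and geometry should agree closely.

The activation method also deserves a thought. Dynamic geometric optimisation was developed for feeding models of living reptiles, where jaw motion can be observed, and it recruits muscles according to their lines of action. You can't observe the motion here, but simple hinged closure with a reptilian adductor layout suits both animals. To erase the advantage, it would have to recruit about a third less of the available muscle moment in Stegosaurus. That is unlikely with shared settings against a resisting item, and the spring forces at the plateau will show it directly. Your two item thicknesses change gape by only a few degrees at most, so they should alter the lines of action little.

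Expect Stegosaurus to record about 1.5 times the holding bite force of Plateosaurus wherever that leverage difference applies. Both should bite harder towards the back of the tooth row. The ±10% reruns should move each force by about 10%, and even opposing extremes leave a ratio of roughly 1.2 to 1.8. The figures given don't determine where Erlikosaurus will fall.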